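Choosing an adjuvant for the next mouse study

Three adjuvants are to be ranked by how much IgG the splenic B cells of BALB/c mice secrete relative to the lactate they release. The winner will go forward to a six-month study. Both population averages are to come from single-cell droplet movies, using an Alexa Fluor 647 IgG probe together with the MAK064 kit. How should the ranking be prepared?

1. Run every group without kit too. With kit, the dye fades in around 10–60% of cell-containing droplets, depending on immunization, so unequal losses could reorder the adjuvants.
2. Measure each whole droplet's greatest percentage decline from its starting intensity. Flag values beyond the kit-free occupied droplets' median plus three standard deviations.
3. Mark flagged IgG unmeasurable, because zero would falsely indicate no secretion.
4. Average lactate with flagged cells included, because removing them favors low releasers.
5. Rank the adjuvants using that average and population IgG from the parallel kit-free runs.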